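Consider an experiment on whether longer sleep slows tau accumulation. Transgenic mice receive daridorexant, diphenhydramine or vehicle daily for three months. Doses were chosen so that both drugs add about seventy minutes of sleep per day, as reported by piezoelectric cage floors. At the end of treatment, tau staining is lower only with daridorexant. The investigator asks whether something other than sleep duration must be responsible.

The investigator must first establish that the mice slept equally long. A cage floor recognizes sleep by immobility and steady breathing, both of which a sedating antihistamine can produce in a waking animal. Because this error varies with the drug, it survives vehicle subtraction and larger groups.

Record EEG/EMG together with piezo in a subset under all three treatments, keeping the experimental doses and dosing time. Score wake, NREM and REM hourly, and summarize light and dark phases separately. For each treatment and phase, calculate:

Bias = piezo sleep − EEG sleep.

True gain = piezo gain − (drug bias − vehicle bias).

Then compare the drugs directly on EEG total and NREM sleep. Accept the match only if the confidence intervals exclude differences that are a substantial part of the gain. Otherwise, adjust doses using EEG.

Until then, report that tau differed despite similar piezo estimates. More true sleep, altered sleep architecture and sleep-independent actions all remain possible. A confirmed match would support the claim that duration alone is insufficient, though depth might still differ.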